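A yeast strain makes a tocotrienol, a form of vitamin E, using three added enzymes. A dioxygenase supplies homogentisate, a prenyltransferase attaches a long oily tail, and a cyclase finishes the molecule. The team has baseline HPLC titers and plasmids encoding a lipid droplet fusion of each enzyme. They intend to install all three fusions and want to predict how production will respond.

All three fusions are headed for the same small surface, where proteins appear to compete for room. If enzyme i has n(i) anchored copies, each occupying area a(i), then Σ n(i)a(i) cannot exceed the available area. Near that limit, adding one enzyme displaces another.

The benefit of that space is unequal. The cyclase should meet more of its oily substrate at a droplet, while the dioxygenase gains little access to its soluble one. Exchanging cyclase for dioxygenase can therefore reduce titer despite bringing the pathway together.

It follows that the team should anchor the cyclase alone first. Orientation also controls substrate access, so they should try it facing inward and facing the cytosol. A separate strain should carry only the dioxygenase fusion, facing the cytosol. After verifying placement by microscopy and protease protection, they can combine fusions that outperform the parent.

This argument assumes that space is scarce. Evidence is limited and varies between labs, with some combinations costing nothing. The team must therefore measure titer(combination) ÷ titer(best single fusion), and adopt the combination only if that ratio reliably exceeds one.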